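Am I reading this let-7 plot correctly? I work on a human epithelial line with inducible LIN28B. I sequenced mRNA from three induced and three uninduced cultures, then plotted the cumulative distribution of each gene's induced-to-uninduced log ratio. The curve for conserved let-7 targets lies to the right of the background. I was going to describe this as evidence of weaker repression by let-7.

Yes, that is a reasonable reading. High target expression misleads when someone takes a lone profile and compares one set of genes with another. In that setting, elevated sets do not mark scarcer miRNAs than unshifted sets do, and they often have long, GC-poor 3′UTRs, which hints at a property of the genes.

Your horizontal axis is an induced-to-uninduced ratio. A gene that is always highly expressed is high in both numerator and denominator, so it gains nothing. Your curve shows the same targets going up between conditions, as expected when LIN28B blocks let-7 maturation.

Carry on with the standard analysis. Filter out poorly expressed genes, estimate log fold changes from the replicates, and use a one-sided Wilcoxon rank sum test to ask whether let-7 targets increased more than other expressed predicted targets. Run unrelated families as controls. If the shift holds up, report it as consistent with relief from let-7 repression. Word the claim for the whole family, since shared targets cannot identify an individual member.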